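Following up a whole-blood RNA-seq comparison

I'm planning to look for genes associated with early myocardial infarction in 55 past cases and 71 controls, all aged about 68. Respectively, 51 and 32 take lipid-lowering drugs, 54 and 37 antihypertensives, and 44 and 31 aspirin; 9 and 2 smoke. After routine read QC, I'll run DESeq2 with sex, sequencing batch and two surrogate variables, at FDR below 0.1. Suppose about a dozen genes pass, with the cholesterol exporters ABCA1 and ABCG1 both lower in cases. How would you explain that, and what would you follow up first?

The imbalance that matters most for these two genes is lipid-lowering treatment, taken by 93% of your cases and 45% of controls. Most of that is presumably statins, which reduce sterol synthesis and the oxysterols that activate LXR. ABCA1 and ABCG1 are both direct LXR targets, so treatment would lower them together. If statins roughly halved their expression, this imbalance alone would make cases about 30% lower. Your model omits medication, and two surrogate variables are unlikely to capture an effect that involves few genes and tracks case status.

Smoking and blood cell composition could also contribute. However, only eleven people smoke, and a cell shift large enough to explain this should move many lineage markers too.

The likeliest explanation is therefore treatment given after the infarction, rather than an efflux defect that preceded it. First compare the 32 treated with the 39 untreated controls, then the 51 treated cases with the 32 treated controls, accounting for drug and dose if possible. The four untreated cases can tell you little. I expect both genes to be lower in treated controls and the case effect to shrink substantially after adjustment. Lower MYLIP, another LXR target, would support this. Save functional work for genes that survive those comparisons.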